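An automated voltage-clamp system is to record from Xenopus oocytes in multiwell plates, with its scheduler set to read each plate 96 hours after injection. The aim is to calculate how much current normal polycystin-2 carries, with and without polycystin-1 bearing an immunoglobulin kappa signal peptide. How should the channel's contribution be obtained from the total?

A 96-hour reading would label a working channel silent. Total current is channel current plus background. Assuming same-age water-injected oocytes share that background:

I(channel) = I(total) − I(water).

In shaken oocytes, this difference is undetectable at days 3–5 but measurable on day 7. Substituting gain-of-function F604P changes the answer, since polycystin-1 lowers its inward current while raising wild type's, probably through the mutation, though doses differ.

Therefore, inject 90 ng of wild-type mRNA, shake the plates continuously and schedule day 7. Accept the difference when dominant-negative D643K, co-injected 1:1, suppresses it.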